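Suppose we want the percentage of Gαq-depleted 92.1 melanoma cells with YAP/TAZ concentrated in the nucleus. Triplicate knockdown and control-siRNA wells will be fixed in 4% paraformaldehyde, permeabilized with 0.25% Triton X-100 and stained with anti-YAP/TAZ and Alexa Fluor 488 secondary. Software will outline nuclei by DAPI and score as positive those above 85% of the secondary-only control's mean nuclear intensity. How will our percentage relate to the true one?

Let's draw the secondary-only nuclei as a histogram. Their signal is autofluorescence, camera offset and stray secondary antibody, and our cutoff sits at 85% of its mean. That is below the average background, so most nuclei that never saw primary antibody would already pass. If their spread were roughly 15% of the mean, about five in six would score positive.

Now we add the primary antibody, which moves the histogram to the right. Even cells with mainly cytoplasmic YAP/TAZ have some nuclear protein, some nonspecific binding and some light from cytoplasm above and below the nucleus. To score negative, a stained nucleus would have to be at least 15% dimmer than the average blank. Gαq depletion can drive YAP/TAZ out of the nucleus, but it cannot remove background.

Would raising the cutoff rescue us? Only partly, because nuclear brightness tells us how much protein is detectable there, whereas concentration in the nucleus is a comparison with the cytoplasm. A bright cell with evenly distributed YAP/TAZ would still pass.

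So our percentage will be close to 100% in both knockdown and control wells, overestimating the true value and hiding any real relocation. We should use the secondary-only wells to subtract background, then divide each nuclear intensity by that of a surrounding cytoplasmic ring. We can set a ratio cutoff above one using reference cells with known nuclear and cytoplasmic staining, and apply it to both groups at similar cell density, since crowding also moves YAP/TAZ.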